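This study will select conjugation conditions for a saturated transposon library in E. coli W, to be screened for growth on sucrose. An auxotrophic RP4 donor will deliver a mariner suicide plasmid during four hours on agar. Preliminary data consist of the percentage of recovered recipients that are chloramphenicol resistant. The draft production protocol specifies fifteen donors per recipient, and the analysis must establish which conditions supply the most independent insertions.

The primary outcome will be edited recipients per mating. Percentage resistance is unsuitable because it can stay high while the population dies. Such death is plausible here, since the plasmid encodes no entry exclusion and surplus donors can mate repeatedly with each cell.

We will therefore compare the existing plasmid with a derivative whose transposon expresses the RP4 exclusion gene trbK in recipients. Both will be checked for recipient restriction sites and CRISPR targets, as degraded DNA cannot provide protection. Each will be run in triplicate at 1:1, 10:1 and 15:1, with a common recipient inoculum and duration.

Following donor counterselection, we will enumerate total and resistant recipients. Survival will equal viable recipients after mating divided by viable recipients incubated alone. A decline with donor excess that trbK reverses will be interpreted as lethal zygosis.

Benefit at 15:1 will not be assumed, because editing evidence stops at 10:1. If protected cells still die, we will lower the ratio or shorten incubation. Transposase expression will be adjusted only after survival is secured, and unique insertion counts will confirm the final choice.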